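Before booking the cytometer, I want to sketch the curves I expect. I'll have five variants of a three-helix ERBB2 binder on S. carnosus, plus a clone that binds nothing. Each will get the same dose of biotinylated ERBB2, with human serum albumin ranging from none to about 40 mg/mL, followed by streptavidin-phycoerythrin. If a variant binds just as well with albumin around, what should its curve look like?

High albumin raises the signal of proteins that keep binding the target in this assay, while non-binders sit at background. So I should draw that variant sloping upward. A level line might even conceal partial competition.

My blank clone can't show me the slope, because the increase only appears where ERBB2 is bound. Subtracting it would leave the increase untouched. I need to find an unrelated ERBB2 binder with no albumin binding, and one against another epitope will do. My top dose is about 600 µM, so I'll take it and all the other clones through 0, 75, 150, 300 and 600 µM.

I'll look at the controls before the variants. I expect the reference up and the blank flat. Both up would point to nonspecific staining, and the reference down would point to trouble with the target or detection. I won't divide by the reference, since my variants needn't rise by the same factor.

A variant that drops while the reference holds or rises goes down as probably competed. For one that rises with it, I'll write "retains binding, weak competition not excluded" and save any affinity claim for surface plasmon resonance.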